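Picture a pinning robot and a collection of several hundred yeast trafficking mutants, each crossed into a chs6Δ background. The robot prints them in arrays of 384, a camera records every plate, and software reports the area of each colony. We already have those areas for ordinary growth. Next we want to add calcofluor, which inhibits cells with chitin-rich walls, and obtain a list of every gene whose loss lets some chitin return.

Your most important decision comes before the robot moves, when you choose the agar. On YPD with 50 µg/mL calcofluor, a partial suppressor may grow just like chs6Δ, leaving the camera nothing to measure. You will be tempted to try 100 µg/mL. But then trafficking mutants can shrink without having any extra chitin, and your software will call them hits.

So print onto synthetic complete agar at about 50 µg/mL. Cells reportedly make more chitin there, which may bring weak suppressors into view. Add potassium phosphate, pH 7.0, to 70 mM before the dye, or the dye will precipitate. Divide each colony's area by its area on matching dye-free agar, and compare that ratio with the ratio for chs6Δ.

This advice rests on very few mutants in one background, and pinning differs from spotting, so run a trial plate. Find the lowest dose at which chs6Δ apl6Δ, your weak positive, falls behind chs6Δ while chs6Δ apl1Δ, your nonspecific control, does not. Finally, measure chitin in the repeatable hits before you call them restored.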